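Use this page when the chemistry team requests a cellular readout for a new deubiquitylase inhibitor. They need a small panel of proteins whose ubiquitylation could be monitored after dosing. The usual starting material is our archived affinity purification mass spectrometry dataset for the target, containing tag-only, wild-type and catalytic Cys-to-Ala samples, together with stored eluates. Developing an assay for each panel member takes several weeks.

1. Draw candidates from wild type versus tag as well as mutant versus tag, using twofold enrichment and 5% FDR for each. A useful readout depends on finding a substrate, and assay development cannot recover one excluded here.
2. Carry forward reproducible wild-type-only binders. The familiar rule that substrates accumulate on the inactive enzyme can fail, probably when free ubiquitin lodges in its active site. Record bait-normalised log2(mutant/wild type), but never use it as an entry requirement.
3. Probe stored eluates for ubiquitin, including the 8–17 kDa range. Evidence for this failure is narrow, so each target needs checking. Prominent mono- or di-ubiquitin confined to the mutant favours starting with wild-type-only binders. A smear of large conjugates supports trapping.
4. Verify interactions by reciprocal and endogenous immunoprecipitation, because tagged baits can collect artefacts.
5. Isolate ubiquitylated candidates, wash with 1 M NaCl to remove partners, and compare ubiquitin blots after adding recombinant enzyme or tag alone. This separates substrates from mere binders.
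6. Check the response in dosed cells before fixing the panel, since cleavage in vitro does not establish cleavage in cells.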